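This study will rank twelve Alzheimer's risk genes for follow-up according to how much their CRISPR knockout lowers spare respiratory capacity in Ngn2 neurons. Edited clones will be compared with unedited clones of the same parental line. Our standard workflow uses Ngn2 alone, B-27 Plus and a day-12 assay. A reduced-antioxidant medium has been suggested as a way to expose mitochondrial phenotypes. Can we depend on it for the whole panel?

A respiratory difference between young neurons of two genotypes can depend on their maintenance medium. Presenilin mutants match controls at day 12 in B-27 Plus, but show reduced spare capacity in a recipe based on B-27 minus antioxidants. That loss is apparent by day 12 with miR-9/9* and miR-124, and by day 20 with Ngn2 alone. Our standard workflow could therefore place an important gene at the bottom of the ranking.

We cannot assume that the recipe will prevent this. Reports from different laboratories conflict, and an effect in particular presenilin mutants against non-isogenic controls may not carry over to isogenic knockouts. A pilot will determine the ranking condition.

**Cultures.** We will induce unedited clones, four knockouts chosen in advance and, if available, a presenilin mutant with its control, using 2 µg/mL doxycycline for five days. At withdrawal, each will be divided between standard medium and the test recipe. The latter consists of Neurobasal Plus, 2% B-27 minus antioxidants, 1% GlutaMAX, 1% CultureOne, BDNF and GDNF at 20 ng/mL each, 300 µM dibutyryl-cAMP, 200 µM ascorbic acid and 0.5 µg/mL laminin-511 E8. Media will be changed every third day.

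**Measurements.** Oxygen consumption and cell counts will be recorded on days 12 and 20, with unedited controls on every plate. Spare capacity will be calculated as (maximal − non-mitochondrial) / (basal − non-mitochondrial). The pilot will then be repeated from a new induction.

**Scoring.** Each knockout will be expressed relative to controls of the same medium, age and batch. Genes will be ranked by mean reduction across clones and differentiations, with confidence intervals. No knockout will be called normal until it has been assayed in both media at both ages.

**Decision.** If the recipe reveals or enlarges deficits in both pilot runs without harming controls, we will rank the panel in it, at the age giving clearer separation. Failing that, we will rank in B-27 Plus.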